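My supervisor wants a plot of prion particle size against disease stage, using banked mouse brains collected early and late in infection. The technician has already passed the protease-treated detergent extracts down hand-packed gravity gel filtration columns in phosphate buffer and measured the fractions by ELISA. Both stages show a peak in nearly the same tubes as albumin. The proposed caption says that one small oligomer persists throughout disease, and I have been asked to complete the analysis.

That caption could give the same size to very different particles. Small oligomers can be the majority early in infection, as they can after amplification in vitro. Late protease-resistant particles are mostly multimers, placed at hundreds of kilodaltons by some labs and megadaltons by others. Both could land beside albumin, since large prions seem to lodge on the beads until the extract's micelles release them. Gravity flow wouldn't prevent that, and scattering from those tubes might mainly reflect micelles.

So my plot has to rest on sedimentation. For each stage, I'll layer the extract and peak onto separate sucrose velocity gradients, running monomer and mass standards alongside. I'll adjust sample density to that of the uppermost layer so nothing piles up and reaggregates, and add a set containing detergent. Signal remaining high supports oligomers, while signal passing a standard gives me an approximate lower bound.

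Reports of this column effect are mixed, so I'll see whether adding detergent to our buffer brings either peak forward. The caption will give sedimentation bounds, tissue source, stages and standards.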